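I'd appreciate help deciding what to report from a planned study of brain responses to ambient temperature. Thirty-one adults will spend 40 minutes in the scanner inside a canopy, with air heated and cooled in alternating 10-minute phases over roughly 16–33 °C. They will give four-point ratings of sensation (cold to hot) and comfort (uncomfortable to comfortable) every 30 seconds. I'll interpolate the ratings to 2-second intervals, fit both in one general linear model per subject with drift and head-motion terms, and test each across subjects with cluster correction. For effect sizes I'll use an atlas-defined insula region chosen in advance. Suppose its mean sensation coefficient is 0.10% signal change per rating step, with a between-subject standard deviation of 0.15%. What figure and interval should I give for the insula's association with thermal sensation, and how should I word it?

The usual fMRI model was developed for events and short blocks, where the signal changes much faster than scanner drift. Your cycle lasts 20 minutes, so a default 128-second high-pass filter would remove nearly all of it. You need slower drift terms, such as a low-order polynomial, which would leave most of two full cycles intact. Partial overlap with those terms mainly costs precision, and that cost is already reflected in your between-subject standard deviation.

The model also needs separable regressors, and sensation and comfort may correlate in people who prefer warmth or cold. However, fitting both together means that correlation inflates variance without itself biasing the coefficient. A correlation of 0.7 would raise the within-subject standard error by about 40%, which your observed spread again includes. With discomfort likely at both ends of 16–33 °C, near-perfect correlation should be uncommon.

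Finally, reading BOLD as neural activity assumes reasonably stable physiology. Warming and cooling can alter breathing and circulation, and that could contribute to a signal this small. This limits any claim about neural mechanism, although the measured association would still hold. Comparing it with white-matter or whole-brain signal would help if you want to claim regional specificity.

Your region was chosen in advance, so the estimate has no selection inflation and needs no cluster correction. The standard error is 0.15/√31, or 0.027, and the t multiplier is 2.04. I would write: "In the prespecified insula region, BOLD signal was on average 0.10% higher per one-step warmer sensation rating (95% CI 0.045% to 0.155%; between-subject SD 0.15%; t(30) = 3.71, p < 0.001), adjusting for comfort, drift and head motion." Keep the wording associative, since sensation tracks air temperature closely and this design does not separate the two.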